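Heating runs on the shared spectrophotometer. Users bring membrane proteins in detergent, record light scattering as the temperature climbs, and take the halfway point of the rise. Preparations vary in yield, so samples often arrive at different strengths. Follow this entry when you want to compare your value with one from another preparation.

1. Match protein concentration, detergent concentration and ramp rate. Matching the ratio alone fails because scaling both up can delay aggregation, with detergent's protection apparently dominating even when micelles are already in surplus.
2. Choose those settings by scanning a fivefold protein range at fixed detergent and an eightfold range at fixed ratio, since midpoints can move oppositely.
3. Work where protein is dilute and folded and trends are linear, so that shifts are predictable.
4. Trust your own slopes, because this pattern rests on one β-barrel in one detergent.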